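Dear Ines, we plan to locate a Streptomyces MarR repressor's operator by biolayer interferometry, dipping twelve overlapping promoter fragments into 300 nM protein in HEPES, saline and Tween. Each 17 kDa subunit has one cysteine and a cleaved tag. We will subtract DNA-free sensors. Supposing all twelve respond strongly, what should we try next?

Most people would blame sticking to the sensor, but your blanks should remove that. I would look at how the readout depends on particle size. An instrument that senses accumulated material can't distinguish many small particles from a few large ones, so proteins that join together can make incidental binding look impressive.

Your dimer carries two cysteines, with nothing to keep them reduced. In SPR, an oxidized MarR repressor with one per monomer can respond strongly on every tile, probably through disulfides between dimers. On your instrument that is only a suspicion, but it could lead you to report a protein with no sequence preference.

Test oxidation before you dilute, raise the salt or add competitor. Pre-reduce the protein and repeat with fresh 1 mM DTT in every well, changing nothing else. If only a few fragments still respond, oxidation was probably hiding the site. If nothing changes, turn to electrostatic binding and aggregation. Since you haven't started, put the DTT in your very first plate.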